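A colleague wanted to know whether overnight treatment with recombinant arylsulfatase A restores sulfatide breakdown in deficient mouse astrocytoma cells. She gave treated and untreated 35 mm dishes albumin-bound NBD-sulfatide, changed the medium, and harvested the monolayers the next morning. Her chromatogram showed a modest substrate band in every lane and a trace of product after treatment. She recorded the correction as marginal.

The harvest missed the main pool of product. Labeled metabolites are mostly exported, which makes even well-corrected monolayers look inactive. Her carrier weakened the signal further, since albumin supplies only about a quarter to a third as much sulfatide as FuGENE HD. That cationic reagent probably packages the negatively charged lipid into complexes that bind cells.

She should repeat the experiment, taking up 5 nmol dry probe in 1.5 µL methanol and combining it with 1.5 µL FuGENE HD for each dish. After 6 hours at 37 °C in medium lacking phenol red, she should wash, chase for 18 hours, and save that medium.

Its lipids can be captured on conditioned C18, rinsed with 4 mM HCl, eluted in chloroform/methanol (1:1), dried, and resolved by TLC in chloroform/methanol/acetic acid (190:9:1) with standards. Correction should yield released products, including galactosylceramide, while untreated cells yield almost none.

The best reagent ratio and serum content are unsettled, so a small uptake and viability pilot beside albumin should come first.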